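Dear student,

An antibody assay can find most of the egg allergen in a heavily dosed cookie, yet less than half in one containing a trace. Nobody knows why. Correct the trace reading with the generous recovery, and you may clear an unsafe batch. An efficiency measured under one condition is easily mistaken for a constant.

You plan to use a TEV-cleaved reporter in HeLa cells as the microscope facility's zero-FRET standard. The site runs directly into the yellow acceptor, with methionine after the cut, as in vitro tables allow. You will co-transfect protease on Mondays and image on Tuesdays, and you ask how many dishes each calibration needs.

Your schedule also rests on a borrowed efficiency. The tables are your heavily dosed cookie, and the cellular site is your trace sample. Expect less cleavage than they promise, and so a "zero" that still has plenty of FRET. Extra dishes would only make that error more precise.

Beside a folded domain, even a glycine site can remain mostly uncut overnight, probably because access is poor, and methionine can nearly abolish cutting. The food analyst can recalibrate, but you need complete cleavage, so rebuild. Keep glycine after the cut, and insert about ten charged spacer residues before the acceptor. Confirm that a modest protease dose brings FRET near zero, with the calibrated donor-to-acceptor ratio near one. Then choose your dish count from that construct's scatter.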